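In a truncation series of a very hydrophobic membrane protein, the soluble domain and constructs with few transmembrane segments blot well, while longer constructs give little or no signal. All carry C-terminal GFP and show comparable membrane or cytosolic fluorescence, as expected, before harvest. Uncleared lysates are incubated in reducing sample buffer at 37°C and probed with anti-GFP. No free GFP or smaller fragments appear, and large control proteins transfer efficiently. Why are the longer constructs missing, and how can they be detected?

The longer constructs probably aggregate in SDS, even at 37°C, and never enter the resolving gel. Skipping the warming may be enough. Poor transfer is next likeliest, since large controls don't mimic hydrophobicity.

1. Use fresh lysate, as aggregation may be irreversible. Reduce viscosity with DNase I, add sample buffer, and compare aliquots kept at room temperature and 37°C for 45 minutes.
2. Image GFP fluorescence in that gel before and after transfer, keeping the wells attached. Signal in the wells indicates aggregation, while resolved bands left behind indicate failed transfer.
3. If aggregation persists at room temperature, solubilise in 1% DDM for an hour at 4°C, clear, and add sample buffer just before loading. Run cool, expecting faster migration with folded GFP.
4. For failed transfer, quantify fluorescence directly, or wet transfer onto PVDF with 0.05% SDS and at most 10% methanol.
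5. If SDS remains troublesome, use blue native PAGE or fluorescence size-exclusion chromatography, or an anti-GFP dot blot for amounts alone.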